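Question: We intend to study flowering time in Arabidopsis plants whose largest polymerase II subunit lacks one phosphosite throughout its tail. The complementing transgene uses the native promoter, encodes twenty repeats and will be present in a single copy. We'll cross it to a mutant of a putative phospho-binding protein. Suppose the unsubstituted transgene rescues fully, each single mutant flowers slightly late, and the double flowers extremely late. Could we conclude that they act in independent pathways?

Best answer: Not from those plants alone. The replacement gene is an abridged one, and its abridgement would be validated only in an otherwise healthy background. Full rescue there shows that the missing material is dispensable under easy conditions. It may still be what lets the organism withstand two further defects together.

The native Arabidopsis tail has well over thirty repeats, so your very late plants would lack the site, the partner's function and a good part of the array. Crediting the delay to the first two would overstate their independence if the third contributes. Array length can reverse the verdict for Spt5 and Prf1 in fission yeast, but one protein pair doesn't tell us how often that happens, or whether it will in plants.

Regard your twenty-repeat scaffold as another mutation, one that could produce strong synergy from an epistatic pair. Even identical flowering of short and full-length site mutants wouldn't clear it. Make the substitution throughout a native-length tail, preferably at the endogenous locus, and grow all eight combinations of length, site and partner together. Epistasis at native length would support a shared pathway. Synergy at both lengths would make separate contributions more plausible, though partial-function alleles in one pathway can also synergize. Withhold the assignment until you have that full-length double.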